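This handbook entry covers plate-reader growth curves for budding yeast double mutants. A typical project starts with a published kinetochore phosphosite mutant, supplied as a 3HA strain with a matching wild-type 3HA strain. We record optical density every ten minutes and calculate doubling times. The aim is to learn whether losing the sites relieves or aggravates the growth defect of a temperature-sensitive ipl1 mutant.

1. Use the supplied mutant as a DNA donor, amplifying the substitutions without 3HA. This matters most, because a tag can reverse an interaction. The matching wild type cannot reveal effects that need both tag and substitutions.
2. Insert a counterselectable cassette at the native locus and replace it with that fragment, leaving no scar. Use a diploid if disruption slows growth.
3. Sequence the entire gene, including the stop codon, because transfer can be partial.
4. Cross, germinate at 23°C, and genotype spores. Confirm that ipl1 single mutants remain temperature-sensitive, since background suppressors mimic rescue.
5. Run several independent doubles beside single-mutant siblings. Include temperatures below the ipl1 growth limit to reveal enhancement, and above it to reveal suppression.
6. Recheck the allele's known phenotype, because that too might have depended on 3HA.
7. If results contradict earlier work, run wild-type and mutant alleles with and without 3HA. Support for reversal comes from one allele and is partly unpublished, so test before blaming the tag. Tagged strains remain useful for blots.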